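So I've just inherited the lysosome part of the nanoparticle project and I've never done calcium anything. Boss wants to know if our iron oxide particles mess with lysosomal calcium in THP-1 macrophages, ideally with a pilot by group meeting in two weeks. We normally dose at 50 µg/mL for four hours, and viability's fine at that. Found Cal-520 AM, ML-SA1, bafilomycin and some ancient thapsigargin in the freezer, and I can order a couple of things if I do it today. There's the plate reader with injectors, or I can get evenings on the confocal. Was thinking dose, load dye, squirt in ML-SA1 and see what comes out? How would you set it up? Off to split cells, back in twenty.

Your plan works with a few controls. I'd start on the confocal, because iron oxide can distort plate reader fluorescence and native ML-SA1 responses can be small. Today, order GPN, ML-SI3, ionomycin and fresh thapsigargin, plus Pluronic if you have none.

- Differentiate on glass now, with about 50 nM PMA for 48 hours and a day's rest.
- Dose as usual alongside vehicle, wash well, and load 4 µM Cal-520 with 0.02% Pluronic for an hour at 37°C.
- Switch to calcium-free HBSS with 0.5 mM EGTA just before imaging, so influx doesn't contribute.
- Image every two seconds, record a minute of baseline, then add 20 µM ML-SA1 to test TRPML release, or less if that saturates the response. Use 200 µM GPN in separate wells to estimate stores.
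- Finish with 5 µM ionomycin plus 2 mM calcium to check that particles aren't dimming the signal.
- Include DMSO alone, 10 µM ML-SI3 for specificity, and an hour of 200 nM bafilomycin as a depletion control.

Get untreated cells responding in week one, then run three independent comparisons of peak and area as ΔF/F0. Read the two probes together. If your particles generate ROS, they may sensitize TRPML1, so the ML-SA1 peak could rise even as leak lowers the GPN response. If you see that, check whether 5 mM N-acetylcysteine during dosing prevents it. If GPN differs, repeat after 1 µM thapsigargin, since the ER can contribute. Switch to the plate reader for dose responses if signals are strong and particles don't interfere.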